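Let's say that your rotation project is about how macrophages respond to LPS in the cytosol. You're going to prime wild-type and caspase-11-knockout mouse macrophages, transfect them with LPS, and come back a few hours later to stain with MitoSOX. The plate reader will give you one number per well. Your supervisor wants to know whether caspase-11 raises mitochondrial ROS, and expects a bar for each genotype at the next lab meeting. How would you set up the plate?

Think first about what else caspase-11 does. It triggers pyroptosis, so your wild-type cells may be rupturing while the knockouts stay whole. If so, two matching bars would not show that ROS is independent of caspase-11. In infected macrophages, genotypes can read alike and then separate once glycine holds back lysis. That approach hasn't been established for LPS transfection, so your first plate should test it.

Give each genotype four conditions: with and without transfected LPS, each with and without 5 mM glycine. Put the glycine in an hour before transfection and keep it there. Set aside some wells to lyse completely.

At your chosen time, take supernatant for lactate dehydrogenase, or LDH. Percent release is 100 times the sample minus the unstimulated control, with that difference divided by the fully lysed value minus the same control. On the board, that's 100 × (sample − control)/(fully lysed − control).

Next, load 2 µM MitoSOX in imaging solution for half an hour at 37°C in 5% CO₂. Wash with PBS, return the cells to imaging solution, and read with excitation at 510 nm and emission at 580. Count the cells too. Express the fluorescence relative to untreated cells, and use two-way ANOVA with Holm's adjustment.

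Now you can decide. Was there hardly any lysis? Then leave glycine out. Does LDH still differ between genotypes despite glycine? Start by reading sooner or transfecting less LPS. Are the counts still unequal, or does glycine change the fluorescence of unstimulated cells? Then confirm the comparison by imaging individual cells.

And if glycine evens out both LDH and counts while leaving that baseline alone, use it. Bring your supervisor both sets of bars, and label any difference with the condition in which you saw it.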